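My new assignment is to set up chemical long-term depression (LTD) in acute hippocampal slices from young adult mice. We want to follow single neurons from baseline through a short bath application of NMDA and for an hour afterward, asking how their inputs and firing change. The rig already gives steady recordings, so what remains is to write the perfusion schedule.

Most people would start by applying NMDA and simply returning to artificial cerebrospinal fluid (ACSF). But after even 20 µM for 3 minutes, some cells never regain their resting potential that way. The fraction left in a well-mixed bath is exp(−flow × time/volume), so a 2 mL chamber at 3 mL/min takes two minutes to clear 95%. Tissue probably holds NMDA longer, and depolarized cells have lost much of their magnesium block.

I therefore need to shut the receptors off directly. My schedule will be baseline, 3 minutes of 20 µM NMDA, an immediate 5 minutes of the antagonist APV at 100 µM, and then ACSF. The ACSF gets 1.3 mM Mg²⁺ and 1 mM ascorbate at every stage.

LTD survives this sequence, but APV during induction prevents it, so I must prime the lines and match their delays. Controls will get APV alone on the same clock, since spike threshold can drift over an hour anyway. These settings aren't proven optimal, and I'll use pilots to count cells that stay depolarized.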